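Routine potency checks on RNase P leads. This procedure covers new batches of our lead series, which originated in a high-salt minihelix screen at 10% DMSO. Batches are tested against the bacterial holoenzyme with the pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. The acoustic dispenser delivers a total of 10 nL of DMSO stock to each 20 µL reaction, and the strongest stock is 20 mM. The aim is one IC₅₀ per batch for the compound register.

1. Work out the final solvent content. Carrying a screening level of DMSO into a low-salt pre-tRNA assay can inhibit cleavage, sometimes at just 1 to 2%. Here, 10 nL in 20 µL is 0.05%, far below that range, so use the DMSO stocks as they are. There is no reason to reformulate in PEG 200.
2. Dispense a threefold dilution series from a top dose of 10 µM. A wide range helps define both plateaus of the curve.
3. Include the standard vehicle, buffer-only and enzyme-free controls. The first two show the uninhibited rate with and without solvent, and the last gives the background.
4. Start the reactions with substrate and take slopes from the linear phase, because substrate depletion distorts later readings.
5. Subtract the background, divide by the vehicle rate and fit a four-parameter logistic curve. Vehicle wells are a sound reference at this trace of solvent.
6. Confirm any new compound on a denaturing gel, because fluorescence interference can imitate inhibition.
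7. Register the IC₅₀ with its assay conditions, because values from the minihelix and the mimic are not interchangeable.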